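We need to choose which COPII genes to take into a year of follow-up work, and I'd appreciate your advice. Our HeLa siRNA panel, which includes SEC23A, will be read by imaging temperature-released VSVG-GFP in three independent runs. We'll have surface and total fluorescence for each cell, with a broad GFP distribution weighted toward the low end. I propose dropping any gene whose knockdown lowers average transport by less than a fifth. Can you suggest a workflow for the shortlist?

Judge each gene within expression bins before you drop it. SEC23A knockdown lowers transport by around a tenth in modest expressers but nearly a third in bright ones. Those are rough figures from limited evidence, yet they show how your average could reject a gene with a substantial defect. Whether other COPII knockdowns share this pattern is unknown, so check them all.

Keep healthy GFP-positive cells, including the brightest and the surface-negative, and confirm that staining and detection are unsaturated. Divide surface by total signal after subtracting backgrounds. Choose one set of GFP boundaries before examining treatments. Compare each siRNA with control bin by bin across runs, verifying similar expression and imaging more cells where bright ones are rare. Check that the shortlist survives moving the boundaries.

Use a pooled score only for flat, well-sampled effects with similar overall expression. A bright-cell hit does not establish a role at natural cargo levels, so weigh that against your project's aims. Shortlist genes that reproducibly meet your criterion in any bin, and record the range where they do.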